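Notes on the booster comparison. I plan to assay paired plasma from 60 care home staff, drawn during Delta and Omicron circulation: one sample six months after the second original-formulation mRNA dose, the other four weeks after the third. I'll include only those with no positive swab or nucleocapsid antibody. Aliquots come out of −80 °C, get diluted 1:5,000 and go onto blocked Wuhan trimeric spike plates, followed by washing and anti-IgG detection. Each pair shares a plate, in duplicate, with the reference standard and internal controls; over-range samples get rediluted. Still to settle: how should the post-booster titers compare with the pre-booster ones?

Post-booster titers should be much higher, with a rise in nearly every pair. My rough expectation is a 10- to 30-fold increase in geometric mean anti-spike IgG.

Timing explains most of this. Six months after dose two, antibody has waned well below its peak, while memory B cells have persisted and matured. Dose three recalls them, and four weeks catches the response near its new peak. Staff starting lowest will tend to show the largest fold rises. The swab and nucleocapsid exclusions leave too few missed infections to drive the result.

Does Wuhan spike mislead me, given that Delta and Omicron were circulating? It would matter if I were inferring neutralization of those variants, since the plate also captures non-neutralizing antibodies and ones that Omicron escapes. But I'm comparing vaccine-induced binding IgG, and the coating antigen matches the vaccine at both time points, so it suits the question.

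I'll convert to standard units, correct for any redilution, and report the geometric mean post/pre ratio of anti-spike IgG with its 95% confidence interval.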